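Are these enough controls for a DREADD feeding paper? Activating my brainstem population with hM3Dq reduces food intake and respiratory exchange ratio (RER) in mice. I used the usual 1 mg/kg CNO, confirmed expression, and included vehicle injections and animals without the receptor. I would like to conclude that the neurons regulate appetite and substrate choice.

Your controls show that the neurons cause the response, but leave open what kind of response it is. Driven hard, brainstem cells can put a mouse into a torpor-like condition in which feeding and RER fall along with overall metabolism. Every control you list would still look perfect.

What is missing is weaker activation. Try 0.03, 0.1 and 0.3 mg/kg alongside vehicle and your current dose. For each, follow intake, RER and energy expenditure, and get body temperatures just before injection, then 2 and 24 hours on. View expenditure in hourly bins, as a two-hour slump can vanish in a daily average.

Your main figures should use the lowest dose that works while leaving temperature and expenditure at vehicle levels. The bottom of that range can suffice, though there is too little evidence to assume so for every population. Show the stronger doses separately.

If further experiments are impossible, give the dose, describe the reductions you observed, and say explicitly that you have not ruled out torpor-like suppression.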